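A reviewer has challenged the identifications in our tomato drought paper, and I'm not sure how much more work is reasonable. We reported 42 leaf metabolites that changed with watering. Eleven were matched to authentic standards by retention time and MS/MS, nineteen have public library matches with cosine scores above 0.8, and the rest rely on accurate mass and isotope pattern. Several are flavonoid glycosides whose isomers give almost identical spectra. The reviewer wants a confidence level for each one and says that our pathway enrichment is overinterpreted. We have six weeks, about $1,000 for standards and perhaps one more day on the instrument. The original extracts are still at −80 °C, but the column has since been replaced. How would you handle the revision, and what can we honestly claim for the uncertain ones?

I'd concede both points and do one targeted run. On the Schymanski scale, your eleven are level 1, the nineteen are level 2a after manual inspection (level 3 where isomers are indistinguishable), and the remaining twelve are level 4 if the formula is unambiguous, otherwise 5. Tabulate the evidence and use names like "quercetin hexoside" for unresolved isomers.

Buy the four to six standards that matter most to your conclusions, ordering now. The new column is fine if you run standards, extracts and spiked extracts together, using your original standards to map retention shifts. Collect MS/MS on the twelve that day too.

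Redo the enrichment with levels 1 and 2 against your detected, annotated metabolites. If it collapses, drop it and describe changes by compound class.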